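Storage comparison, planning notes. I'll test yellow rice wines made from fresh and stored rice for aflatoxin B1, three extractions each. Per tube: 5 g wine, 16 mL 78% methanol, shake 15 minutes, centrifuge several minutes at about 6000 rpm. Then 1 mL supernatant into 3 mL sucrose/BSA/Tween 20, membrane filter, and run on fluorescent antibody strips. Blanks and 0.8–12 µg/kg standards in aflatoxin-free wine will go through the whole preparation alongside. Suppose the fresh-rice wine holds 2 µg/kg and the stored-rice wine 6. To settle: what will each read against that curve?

Let's follow the aflatoxin through the tube. Our 5 g portions contain 10 and 30 ng. Adding 16 mL of extractant gives about 21 mL at roughly 60% methanol, and the fourfold dilution leaves about 0.12 and 0.36 ng/mL in 15% methanol. Our standards undergo the same dilution and meet the antibody in the same solvent.

Could the loosely specified spin change what we recover? Aflatoxin B1 is a small molecule that dissolves well in this mixture, so it cannot sediment at 6000 rpm. We could lose it only with the pellet, and a wine gives little pellet, with methanol discouraging adsorption. To lose even a tenth in trapped liquid, we would need about 2 mL held there, and that still wouldn't change the concentration in our 1 mL aliquot. A gentler spin might leave more fine debris, but we filter afterwards, so a minute either way should hardly matter.

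We might also lose some toxin on the membrane, or have residual wine components affect antibody binding. But our standards are made in wine and pass through the same filter, so shared proportional losses are built into the curve. Any remaining difference between wines is softened by the roughly 17-fold dilution and the BSA and Tween, and is very unlikely to approach a threefold effect.

So we should read about 2 µg/kg for the fresh-rice wine and about 6 µg/kg for the stored-rice wine, both within the calibrated range. We take those values directly from the curve, without applying another dilution factor.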